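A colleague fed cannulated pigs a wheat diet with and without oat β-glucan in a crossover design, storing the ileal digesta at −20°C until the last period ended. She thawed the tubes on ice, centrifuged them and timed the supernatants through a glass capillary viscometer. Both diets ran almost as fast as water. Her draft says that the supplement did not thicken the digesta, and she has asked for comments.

Keeping everything cold is the natural first choice, but freezing and thawing can conceal virtually all of β-glucan's thickening, probably by aggregating it. Before accepting this conclusion, split each supernatant. Heat one half, sealed, at 80°C for 10 minutes, mix and cool it, then time both halves at the same temperature. Include the controls, which may roughly double. Report both readings, and subtract heated control viscosity from heated supplement viscosity. This gives recoverable thickening capacity. Its agreement with fresh digesta is untested, so check some fresh samples if possible.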